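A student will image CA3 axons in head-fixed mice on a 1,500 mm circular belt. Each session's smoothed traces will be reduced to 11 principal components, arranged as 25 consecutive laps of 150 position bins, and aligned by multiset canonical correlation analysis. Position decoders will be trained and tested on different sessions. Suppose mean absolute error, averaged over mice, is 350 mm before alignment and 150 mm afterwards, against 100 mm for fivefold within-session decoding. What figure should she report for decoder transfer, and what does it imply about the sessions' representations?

Let's put the scale on the board first. On a 1,500 mm circle, random guesses give a mean error of 375 mm. So 350 mm is about chance, and reaching 150 mm closes 200 of the 250 mm gap to within-session performance, or 80%.

Could alignment manufacture that, given that it maximises correlation? We have 25 times 150, or 3,750, rows per session, and an 11 by 11 transformation, so each aligned component has only 11 adjustable weights. Even if smoothing leaves roughly 400 independent rows, fitting unrelated activity would explain about 11/400, or 3%, of a target's variance, and perhaps 10% for the best canonical pair. That is far too little to give 150 mm. The same weights apply on every lap, so they cannot create a repeating position signal from activity that lacks one. Fitting and testing the alignment on the same laps should likewise add only modest optimism, which held-out laps would quantify.

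We should also ask whether the poor unaligned result means the code changed. It needn't, because separate PCAs can flip, reorder or rotate their axes even for a stable population. Conversely, alignment can succeed when individual axons change their tuning.

She should report 150 mm as the cross-session error after alignment, alongside 350 mm unaligned, 100 mm within sessions and 375 mm for chance. We can conclude that the sessions share much of their low-dimensional position structure, up to a linear transformation fitted using position-matched data from each session. That does not require individual axons to keep the same fields.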